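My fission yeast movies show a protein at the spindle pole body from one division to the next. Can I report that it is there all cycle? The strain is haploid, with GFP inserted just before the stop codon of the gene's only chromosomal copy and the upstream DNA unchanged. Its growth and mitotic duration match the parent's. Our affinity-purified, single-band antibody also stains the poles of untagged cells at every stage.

Yes, you can. Such agreement is suspect when the fusion is overexpressed, because excess protein and antibody cross-reaction can each mimic permanent residence. Your fusion is made from the native locus and promoter in healthy cells, so the movies already provide the appropriate evidence, whatever else the antibody might bind.

Measure background-subtracted pole intensity through complete cycles, align the traces at spindle formation, and report means, standard deviations and cell numbers. State that the tagged protein is detectable throughout the cycle, and present the staining as consistent with that.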